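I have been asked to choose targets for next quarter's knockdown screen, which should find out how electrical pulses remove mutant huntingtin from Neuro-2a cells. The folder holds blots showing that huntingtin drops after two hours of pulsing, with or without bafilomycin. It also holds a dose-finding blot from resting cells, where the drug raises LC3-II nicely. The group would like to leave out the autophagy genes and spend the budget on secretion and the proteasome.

Dropping those genes assumes the drug worked while current flowed, and resting cells cannot tell me that. Stimulation can erase most of the LC3-II that bafilomycin builds up. Evidence for this is limited, so I will check our cells. I need vehicle-sham, drug-sham and drug-pulsed dishes, dosed throughout and lysed as pulsing ends, before markers can recover. If normalized LC3-II rises with drug and stays up during pulsing, I can give autophagy lower priority. If it sinks, the huntingtin loss cannot be called autophagy-independent, and those genes stay in.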